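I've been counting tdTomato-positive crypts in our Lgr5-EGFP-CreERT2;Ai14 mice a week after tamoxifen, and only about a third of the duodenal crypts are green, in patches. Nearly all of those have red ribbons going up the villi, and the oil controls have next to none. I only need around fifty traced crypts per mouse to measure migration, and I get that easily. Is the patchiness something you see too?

Yes, that patchiness is normal for this line. The Lgr5-EGFP-CreERT2 allele is silenced in many crypts, and because neighboring crypts are related through fission, the expressing ones come in patches. A third of duodenal crypts is unremarkable. EGFP and CreERT2 come from the same transcript, so ribbons from nearly all your green crypts, with almost none in the oil controls, mean the induction is working well. With fifty traced crypts per mouse, carry on.

Sample the same distance from the pylorus each time, score only well-oriented units where the crypt and villus are continuous, and treat the mouse as your replicate. If you report labeling efficiency, use green crypts as the denominator.

For migration, bear in mind that ribbons often reach the villus tip by five to seven days, after which their length can't reveal differences in speed. If yours are already there, collect at two to four days, or give an EdU pulse 24 to 48 hours before harvest and measure how far the leading labeled cells have traveled.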